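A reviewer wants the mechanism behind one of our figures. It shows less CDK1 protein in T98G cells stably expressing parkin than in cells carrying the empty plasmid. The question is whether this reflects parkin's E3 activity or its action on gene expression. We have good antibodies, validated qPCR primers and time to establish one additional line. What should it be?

Direct repression requires parkin in the nucleus, whereas its ligase can work in the cytoplasm. Location can therefore separate functions that a C431 mutation may knock out together.

Make your extra line with a nuclear export signal on the N-terminus of otherwise unchanged parkin. After verifying export, activity and comparable expression, measure CDK1 transcript and protein across the lines. Restoration of both supports repression, although nuclear degradation remains possible. Persistently low protein despite normal mRNA suggests degradation. Support for this design is still slim, so give the reviewer a half-life measurement as well.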